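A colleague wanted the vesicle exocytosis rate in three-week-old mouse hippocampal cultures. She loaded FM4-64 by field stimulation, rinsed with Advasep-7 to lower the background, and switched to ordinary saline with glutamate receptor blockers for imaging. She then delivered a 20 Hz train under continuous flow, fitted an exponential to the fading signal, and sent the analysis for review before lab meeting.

The Advasep-7 was withdrawn too early. Rinsing cannot capture dye exposed by later fusions, and FM4-64 clings to membrane long enough to be retrieved despite flow. If half returns, her rate is about half the true value.

She should repeat the recording with about 1 mM Advasep-7 flowing throughout baseline and stimulation. Because the effect has not been consistent across labs, she should also run faster-dissociating FM2-10 with the scavenger. Matching rates would support reading destaining as exocytosis, whereas faster FM2-10 loss would mean that clearance still needs improving.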